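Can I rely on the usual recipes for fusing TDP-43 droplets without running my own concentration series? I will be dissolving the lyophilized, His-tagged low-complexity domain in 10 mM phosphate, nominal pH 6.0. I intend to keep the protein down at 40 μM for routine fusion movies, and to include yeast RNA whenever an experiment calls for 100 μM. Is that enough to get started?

Yes. Both recipes work for that construct, prepared that way in that buffer. At about 40 μM, after 5 min at 25 °C, you get droplets a few micrometers across that fuse better than those at 20, 100 or 200 μM. At 100 μM, yeast RNA at a final 20 ng/μL gives fusing droplets within minutes. You need no preliminary series, and your movies will show size and fusion as you go.

RNA does not postpone the start of aggregation, so it buys you no extra imaging time. Those movies also describe a protein–RNA system and should be reported that way.

Resist topping up a tube because it looks faint. Without RNA, 100 μM gives submicrometer droplets that do not fuse, and 200 μM looks clearer than 100 μM. Cloudiness therefore cannot tell you which way to adjust, and a doubtful tube calls for imaging a more dilute sample first.

Go ahead with 40 μM for routine work, and use 20 ng/μL yeast RNA for the 100 μM experiments.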